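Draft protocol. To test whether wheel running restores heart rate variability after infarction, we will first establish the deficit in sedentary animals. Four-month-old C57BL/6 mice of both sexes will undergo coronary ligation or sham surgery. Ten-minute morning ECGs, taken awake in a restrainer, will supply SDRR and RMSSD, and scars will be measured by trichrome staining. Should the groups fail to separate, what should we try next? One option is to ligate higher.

Comments. A rescue experiment needs a deficit, and a deficit needs healthy animals to score well above the bottom of the range. When the measuring conditions have already pushed a quantity down, even severe injury can subtract little from it.

Here, restrained C57BL/6 mice start with little variability, probably because sympathetic drive predominates. Infarcts covering about 40% of the ventricular circumference can leave both indices unchanged. Ligating higher could therefore cost animals and still leave running with nothing measurable to restore.

Try a strain chosen for its baseline in your restrainer. C57BL/6 × 129/Sv F1 hybrids can start three to four times higher and lose 60–80% after infarction. Results from other laboratories are mixed, so verify this before adding the wheels.

1. Record ten-minute ECGs from unoperated hybrids, such as B6129SF1/J, and a few C57BL/6 mice after your usual acclimatisation. Look for a severalfold gap.
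2. Record again ten minutes after intraperitoneal atropine (0.5 mg/kg) plus propranolol (1 mg/kg). An autonomic gap should disappear.
3. If both checks pass, power for a fall smaller than 60%, and order about 2.5 males or two females per infarcted survivor.
4. Establish the deficit against shams on days 3, 7, 14 and 28.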